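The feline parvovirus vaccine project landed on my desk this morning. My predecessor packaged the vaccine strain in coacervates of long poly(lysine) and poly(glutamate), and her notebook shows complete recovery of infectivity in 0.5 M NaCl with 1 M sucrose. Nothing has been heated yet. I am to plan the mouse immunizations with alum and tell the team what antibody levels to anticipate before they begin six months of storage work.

I should warn them to anticipate less IgG than free virus gives. Recovering infectivity says little about immunogenicity, and the polypeptides travel into the injection. Although polycations can act as adjuvants, here they are more likely to interfere, perhaps by covering epitopes or competing for alum. Salt and sucrose could also affect the alum. Support for this forecast is limited and the cause is unsettled, so I need five checks.

1. I will examine the released material under the microscope at injection concentration, since full titer can coexist with undissolved coacervate. Any droplets may or may not hold virus, so I will assay both phases.

2. I will compare antibody binding to released and free virus in solution at equal capsid concentration. Weaker binding would point to masking.

3. I will spin down the alum in each final formulation and calculate adsorbed fraction = 1 − (supernatant antigen / total antigen). Droplets sediment too, so I need a blank without alum. Poorer adsorption with polypeptides would point to competition.

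4. Most importantly, I will immunize with unheated material before the storage work begins. The groups will be virus in buffer, virus in release solution, virus in release solution with polypeptides, and coacervate-derived virus, all at matched antigen and alum doses, plus polypeptides without virus. Successive comparisons among the first four estimate the vehicle, polymer, and encapsulation effects. If possible I will repeat this without alum, where a remaining gap would argue against alum interference alone.

5. I will titrate sera against native virus and calculate the coacervate-to-free ratio of geometric mean titers. I will call immunogenicity preserved only if the lower confidence bound clears a margin fixed beforehand.

If we fall short, I can try shorter or charge-patterned chains, or remove the polymers before adding alum. Those fixes are untested, so each needs its own antibody readout.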